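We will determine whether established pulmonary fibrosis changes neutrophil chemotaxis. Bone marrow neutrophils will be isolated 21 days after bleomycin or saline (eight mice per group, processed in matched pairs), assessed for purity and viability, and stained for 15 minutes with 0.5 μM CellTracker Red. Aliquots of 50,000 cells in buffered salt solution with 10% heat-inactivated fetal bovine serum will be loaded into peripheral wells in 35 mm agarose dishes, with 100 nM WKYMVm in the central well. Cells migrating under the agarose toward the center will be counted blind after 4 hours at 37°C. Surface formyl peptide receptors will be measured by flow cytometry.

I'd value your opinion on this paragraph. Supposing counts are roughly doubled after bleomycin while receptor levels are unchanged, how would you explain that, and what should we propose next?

I first checked whether the gradient lasts. A peptide this size diffuses at roughly 1 mm² per hour, so it reaches wells 2 to 3 mm away in an hour or two but needs days to equilibrate across the dish. Dilution should leave roughly nanomolar concentrations at the cells, enough to stimulate without sustained saturation. At roughly 5 to 10 μm per minute, cells can cover a millimetre or more in the remaining time, so the timing is reasonable.

Cell input could also matter, but doubling the count would take about twice as many competent neutrophils. Your purity and viability checks would reveal a gap that large, although a maturity shift could contribute unnoticed. Finally, faster random movement can raise inward counts, which is easily checked by also counting the outward side.

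I would read the result as a real increase in migration, most likely because fibrosis primes marrow neutrophils downstream of receptor abundance, through signalling, adhesion or the cytoskeleton. Unchanged receptor levels are entirely compatible with that. Propose tracking speed and directionality with buffer-only and uniform-peptide controls, a WKYMVm dose response, and a second attractant such as CXCL1. Then measure calcium flux, actin polymerization and CD11b, with Ly6G and CXCR2 staining to assess maturity.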